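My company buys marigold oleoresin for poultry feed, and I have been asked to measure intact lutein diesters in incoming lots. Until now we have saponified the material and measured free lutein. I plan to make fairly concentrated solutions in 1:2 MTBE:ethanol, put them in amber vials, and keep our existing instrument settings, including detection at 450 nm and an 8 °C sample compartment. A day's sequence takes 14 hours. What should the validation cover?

Start with whether the diesters stay dissolved while they wait. They are far less polar than free lutein. Their close relative zeaxanthin dipalmitate can lose around a tenth of its response hourly in a cool compartment, even in solvent containing MTBE, apparently because it crystallizes. Amber glass offers no protection from this, and you could reject good lots.

Use 20 °C as your starting condition, with 0.1–0.2% butylated hydroxytoluene to limit oxidation. Lutein esters may behave differently, so they need their own test.

Prepare your strongest lot, inject it immediately, and repeat every hour for 14 hours. For each ester, fit a straight line to area versus hours, then divide the slope by the intercept and multiply by 100. This gives percent drift per hour. Return to 8 °C only if a fresh preparation passes the same test there.

Shrinking diester peaks beside a steady free lutein peak suggest precipitation, especially if warming and mixing restore them. Should that happen at 20 °C, dilute further or raise the MTBE fraction while watching peak shape. Then establish precision, with separate limits for trend and scatter.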